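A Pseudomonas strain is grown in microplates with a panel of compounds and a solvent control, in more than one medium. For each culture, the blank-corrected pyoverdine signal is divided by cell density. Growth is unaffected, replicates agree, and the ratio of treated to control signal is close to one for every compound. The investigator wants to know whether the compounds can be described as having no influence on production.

As a simple model, let untreated cells be capable of output P, and inhibited cells fP. Suppose the vessel, perhaps through oxygen supply, caps output at C. The observed ratio is R = min(fP, C) / min(P, C). Whenever C is below fP, R equals one, regardless of replication. Recovering f requires raising the cap. Therefore, retest each compound in flasks filled to one-tenth, at about 180 rpm, beside matched plates, calculating R against each format's own controls. Evidence for such masking is limited, and this comparison checks whether it affects your strain.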